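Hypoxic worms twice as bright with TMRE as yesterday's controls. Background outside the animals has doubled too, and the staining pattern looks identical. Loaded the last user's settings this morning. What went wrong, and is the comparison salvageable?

The settings you loaded are almost certainly responsible. When the background and the worms both double and the pattern stays the same, the whole image has been scaled, usually by a different exposure, gain, illumination power or binning. As they stand, these images don't show a hypoxia effect.

Compare the metadata of one raw file from each day, including the objective, filters, bit depth and, on a confocal, the pinhole and dwell time. Check raw pixel values, since display scaling can mislead. If the settings match, the next suspects are twice as much dye in the mounting medium or a change in lamp output. A stable fluorescent slide will reveal an instrument change if you have an earlier reading, while old and new dye solutions imaged side by side will reveal a dilution error.

The comparison may be salvageable. If only exposure time differs and nothing is saturated, subtract a matching dark frame, divide by exposure time, and then subtract local background. The corrected backgrounds should agree between days, which is a useful check. Changes in detector voltage or laser power need a calibration, made by imaging one stable sample at both settings. Dividing by background alone gives only a rough estimate, and saturated pixels cannot be recovered. With both signals doubling, expect little difference to remain after correction.

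Even then, treat the result as preliminary, because treatment is confounded with day, and TMRE loading varies between batches of worms. If you still have untreated worms stained alongside today's animals, image both groups now at identical settings. Note the time since hypoxia ended, because potential can recover within minutes.

Otherwise, repeat with control, hypoxic and FCCP-treated worms in one session, using one dye preparation and alternating between groups. Set the exposure on the brightest group with some headroom, and save your own named configuration. Many microscope programs can also reload settings directly from an image, which is the quickest way to get yesterday's back.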